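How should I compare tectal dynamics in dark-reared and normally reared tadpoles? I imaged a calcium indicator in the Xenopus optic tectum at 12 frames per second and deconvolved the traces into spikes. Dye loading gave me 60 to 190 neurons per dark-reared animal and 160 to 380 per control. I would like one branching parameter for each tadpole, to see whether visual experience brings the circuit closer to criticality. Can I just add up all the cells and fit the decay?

Best answer: Match the counts first. Multistep regression can underestimate m when slow frames sum spikes from a fixed subset of neurons, severely below roughly 100 cells. Your dark-reared animals could look less critical through loading alone.

For each tadpole, fit the lagged regression slopes of summed activity with r_k = b·m^k, using many random subsets of several sizes. Blind to rearing, pick one count where m levels off, provisionally 125 or more, and average repeated draws there. Report animals excluded for having fewer. Matching is an untested precaution, so check other counts too.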